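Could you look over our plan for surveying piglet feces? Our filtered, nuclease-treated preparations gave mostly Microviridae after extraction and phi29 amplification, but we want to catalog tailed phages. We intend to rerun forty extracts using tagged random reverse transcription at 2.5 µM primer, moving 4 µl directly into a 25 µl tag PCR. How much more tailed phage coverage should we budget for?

A budget that assumes Microviridae will fade could greatly overstate your gain. They may dominate just as much without phi29.

The likely, though unproven, reason is that reverse transcriptase copies single-stranded DNA, and leftover primer adds the second tag during PCR. Your carryover is up to 2.5 µM × 4 / 25 = 0.4 µM, a normal working concentration, so omitting second-strand synthesis offers no protection.

Findings differ among laboratories, and limited experience with human stool may not transfer to piglets. Run a pilot before committing all forty.

1. Add known amounts of single- and double-stranded control DNA to a few extracts, and split each between both workflows.
2. Map to your assemblies plus a gut virus catalog, comparing families within each animal, with and without Microviridae.
3. Divide the recovered ratio of the controls by their input mass ratio to estimate each workflow's preference.
4. Budget from the tailed phage coverage you actually obtain.

If yields permit, standard unamplified libraries suit your catalog, although they will undercount single-stranded viruses.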